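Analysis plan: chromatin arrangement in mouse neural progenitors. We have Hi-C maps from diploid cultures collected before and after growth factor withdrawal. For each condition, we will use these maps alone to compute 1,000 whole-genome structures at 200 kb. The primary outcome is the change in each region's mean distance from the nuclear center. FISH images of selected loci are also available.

Most analysts would begin by discarding contacts below about 1%. That removes the many rare interchromosomal contacts that jointly determine our outcome, and even 0.008 removes too many. We will therefore add contacts in decreasing order of probability, refitting at each stage, to a separate interchromosomal cutoff of 0.002 in both conditions. Contacts expected in only two structures will be retained deliberately, however few violations remain at earlier stages. Because this value has support only from idealized simulations, we will check radial positions against the FISH images, which will remain unfitted.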